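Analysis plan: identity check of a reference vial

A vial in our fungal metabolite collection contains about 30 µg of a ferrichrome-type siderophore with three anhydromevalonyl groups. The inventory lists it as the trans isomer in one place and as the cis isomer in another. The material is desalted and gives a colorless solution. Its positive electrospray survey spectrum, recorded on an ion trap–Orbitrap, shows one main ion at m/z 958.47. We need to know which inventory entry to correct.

Isolate m/z 958.47 and fragment the sample as supplied. Pretreatment is needed when these siderophores carry iron, because the cis and trans complexes give similar product spectra. The protonated complex would appear at m/z 1011.38, however. Our ion is already the protonated free ligand, so chelator treatment would only waste material.

We will apply about 35% normalized collision energy in the trap and repeat at neighboring settings. A rich spectrum with a strong peak at 828.399 will be read as trans. That ion arises when an internal hydroxyornithine residue (130.074 Da) leaves and all three acyl groups stay. Peaks at 716.35, 759.39 and 629.31 will count as support. A sparse spectrum dominated by consecutive acyl losses of 112.052 Da, at 846.42, 734.37 and 622.32, will be read as cis.

Fragments will be recorded at a resolving power near 100,000 to distinguish the minor cis ion at 828.410. The corrected entry will state that geometry was assigned by MS/MS. Because few compounds underpin this criterion, an intermediate pattern will require authentic standards.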